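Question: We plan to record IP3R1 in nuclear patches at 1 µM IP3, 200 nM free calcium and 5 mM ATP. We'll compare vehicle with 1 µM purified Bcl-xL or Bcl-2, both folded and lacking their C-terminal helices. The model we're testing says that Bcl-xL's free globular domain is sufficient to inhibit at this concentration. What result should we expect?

Best answer: A membrane protein with its anchor removed always makes me pause. Fragments can lose contacts or positioning that the whole molecule enjoys, and so understate its activity. That appears to happen with Bcl-xL, which inhibits this channel when intact but, unlike purified Bcl-2, loses the effect with its tail. The mechanism isn't known.

That loss misleads only if you use the fragment to draw conclusions about the whole protein. Your model makes a claim about the free domain itself. If the domain fails for lack of an anchor, it is insufficient, whatever intact Bcl-xL can do.

So run the experiment as designed. On the limited evidence, expect Bcl-2 to lower opening and your Bcl-xL to resemble vehicle, near 0.25. If so, report that the domain alone gives no detectable inhibition at 1 µM.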